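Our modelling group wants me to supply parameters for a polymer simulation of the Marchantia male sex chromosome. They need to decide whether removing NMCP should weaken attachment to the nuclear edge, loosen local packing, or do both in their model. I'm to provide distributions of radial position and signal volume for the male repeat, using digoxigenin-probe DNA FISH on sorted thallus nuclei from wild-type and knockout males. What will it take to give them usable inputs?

Their whole fit depends on my fixation. With routine formaldehyde, this repeat shows up in wild type and gives no signal in the knockout. I'd have no mutant distribution, and someone might even remove the repeat from the model as a supposed deletion. At 0.1% formaldehyde it becomes detectable, so I'll build the work around that.

1. I'll make the fixative with 125 µL of 16% formaldehyde in a final volume of 20 mL. I won't guess at an intermediate strength, since the highest concentration that works hasn't been established.
2. I'll fix thalli of both genotypes in it before isolating nuclei, using one incubation time and temperature. Sorting, hybridization and imaging will run in parallel.
3. I'll make sure that both have intact DAPI outlines and that wild type still shows its compact, mostly peripheral locus. Passing tells me only that there is no gross damage.
4. I'll count intact nuclei with and without signal, so the modellers can see how much of each population their inputs represent.
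5. I'll measure position and volume only in these matched samples. I expect the mutant locus to look expanded and farther inside. Borrowing routinely fixed wild-type measurements would risk building a preparation difference into the parameters.
6. If the knockout still shows nothing, I'll fix thalli in 3:1 ethanol and acetic acid for 30 minutes at 4°C and probe chromosome spreads next to a wild-type male. Signal there would justify keeping the repeat in the model, but would supply no interphase coordinates.

My handover note will explain that it remains uncertain how faithfully light fixation preserves native mutant chromatin, so the volumes shouldn't be treated as exact dimensions in living cells. I'll have them fit the contrast between genotypes, with both fixed at 0.1%.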